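A spider kept for years in 95% ethanol at room temperature can still yield thousands of coding sequences from its RNA. Dehydration probably slows decay, and overlapping fragments suffice for assembly. Collecting replacements without trying an extraction may waste a field season.

Workarounds are often adopted like this, before anyone asks whether the little that detection requires has actually been lost.

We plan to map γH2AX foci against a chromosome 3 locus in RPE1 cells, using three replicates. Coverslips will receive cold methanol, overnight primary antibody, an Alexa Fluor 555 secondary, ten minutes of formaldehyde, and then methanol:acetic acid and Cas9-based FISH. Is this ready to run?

One step insures against a loss that nobody has measured. The acid corresponds to the years in storage, bound antibodies to the RNA fragments, and formaldehyde to the needless collecting trip. This insurance could cost the FISH signal, since crosslinks probably hinder Cas9.

Methanol:acetic acid largely abolishes histone staining when it comes first, but finished staining can withstand it unaided. Counts hold, although contrast and colocalization may decline. Experience varies between labs, so revise and verify:

1. Fix in methanol for 5 minutes at −20°C and complete both antibody incubations.
2. Omit formaldehyde. Apply fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, then wash three times in PBS.
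3. Pilot with 0, 1, 10 and 100 μM etoposide for two hours. Counts should follow methanol-only controls.
4. Recount after FISH before committing the replicates.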